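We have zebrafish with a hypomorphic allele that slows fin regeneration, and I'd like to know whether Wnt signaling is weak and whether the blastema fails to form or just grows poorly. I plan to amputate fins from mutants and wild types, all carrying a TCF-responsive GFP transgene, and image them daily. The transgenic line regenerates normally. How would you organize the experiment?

A reporter can be harmless in healthy animals yet aggravate a partial loss of function, so poor outgrowth could end up looking like failed blastema formation. Whether yours does this needs testing.

Breed mutant and wild-type siblings with and without GFP, and amputate them under identical conditions. Score blastema formation and regrowth in brightfield, then compare the mutation's effect between carriers and noncarriers. Use noncarriers to define the defect and measure endogenous axin2 expression. Rely on GFP only if it leaves mutant severity unchanged while the defect still has room to worsen.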